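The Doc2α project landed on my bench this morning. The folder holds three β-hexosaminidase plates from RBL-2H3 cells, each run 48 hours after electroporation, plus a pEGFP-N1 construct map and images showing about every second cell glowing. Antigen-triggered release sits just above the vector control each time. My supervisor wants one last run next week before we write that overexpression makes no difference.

Every second cell is dark, yet those cells still secrete, so I'm seeing perhaps half the real effect. Fortunately, this backbone carries neomycin resistance, and just a day of selection can push positives toward 90%. I'll electroporate twice the cells, rest them 24 hours, then keep both construct and vector in 0.6 mg/ml G418 for another 24. After washing, I'll sensitize and assay matched live counts. That speed isn't widely confirmed, so I'll check enrichment by flow and include the enhancer Munc13-4 before believing a negative.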